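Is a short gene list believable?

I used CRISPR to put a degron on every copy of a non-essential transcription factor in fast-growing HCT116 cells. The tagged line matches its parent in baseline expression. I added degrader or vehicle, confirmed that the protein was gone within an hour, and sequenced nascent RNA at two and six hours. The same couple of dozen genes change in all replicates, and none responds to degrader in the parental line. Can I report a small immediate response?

Your counts come from cells that all lost the protein together, hours before harvest. Short lists become suspect when dividing knockout pools are sampled late: a response at days 3–5 can vanish by about day 7, possibly through overgrowth or adaptation. Evidence for that varies between labs, so anyone with such a pool should check around day 4. Your two-hour sample leaves no time for takeover or days of adaptation. Run the normal degrader versus vehicle test at each time, and yes, report a small immediate response under these conditions.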